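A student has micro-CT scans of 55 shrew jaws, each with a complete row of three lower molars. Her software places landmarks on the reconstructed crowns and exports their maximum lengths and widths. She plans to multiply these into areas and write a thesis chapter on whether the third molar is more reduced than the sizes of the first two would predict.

**1. If her areas fall below prediction, can she call the third molar undersized?**

She can say only that it is undersized by area. The inhibitory cascade expectation, M3 = 2M2 − M1, can be missed in opposite directions by length and area, however precise the scanner. A broad second molar raises the expected area, and a slender third molar lowers the observed area, while neither affects the length result. Area is the model's original variable, and length may share less genetic control with body size. Neither has been shown to be superior.

**2. How should she analyze the scans?**

She should repeat the landmarking to estimate error, then build two tables from the same jaws, one of mesiodistal length and one of length times buccolingual width. Outline areas can supplement these for irregular crowns, although their ability to remove disagreement is untested. Before pooling, she should compare sexes and sites. A ratio with a coefficient of variation over roughly 15% suggests mixing, unless third molars are sometimes absent.

For each table, she computes individual deviations, D = (M3 − 2M2 + M1)/M1, and a 95% bootstrap interval for their mean. She compares the reduced major axis regression of M3/M1 on M2/M1 with slope 2 and intercept −1. If at least 40–50 complete rows can be pooled, she also tests whether variation follows the model, allowing for landmarking error:

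- Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2)
- Cov(M1,M3) = 2Cov(M1,M2) − Var(M1)
- Cov(M2,M3) = 2Var(M2) − Cov(M1,M2)

**3. How should the chapter word its conclusion?**

It should state the direction separately for length and area. Two wholly negative intervals justify "smaller than predicted," and two wholly positive ones justify "larger." Any other outcome calls for measure-specific wording and a look at width ratios before any developmental explanation. How often reversals occur across species is unknown, so she must check without presuming one.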